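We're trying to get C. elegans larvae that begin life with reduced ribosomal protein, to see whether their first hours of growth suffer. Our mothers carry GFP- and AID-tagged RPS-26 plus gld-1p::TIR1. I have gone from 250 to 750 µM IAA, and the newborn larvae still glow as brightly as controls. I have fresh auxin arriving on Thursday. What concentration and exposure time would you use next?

Replace your driver with sun-1p::TIR1 before adjusting the auxin again. Even lifelong maternal exposure to 1 mM may achieve nothing in hatchlings with gld-1p, for reasons still unclear. With homozygous sun-1p, which is expressed in early embryos as well as germline, use 250 µM for 24 hours from L4 at 25°C. Expect only about a tenth less protein. Supporting data are sparse, so verify this against untreated same-strain hatchlings using background-subtracted fluorescence per area. Look for slower growth between 2.5 and 6 hours after hatching, as the deficit fades during L1.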